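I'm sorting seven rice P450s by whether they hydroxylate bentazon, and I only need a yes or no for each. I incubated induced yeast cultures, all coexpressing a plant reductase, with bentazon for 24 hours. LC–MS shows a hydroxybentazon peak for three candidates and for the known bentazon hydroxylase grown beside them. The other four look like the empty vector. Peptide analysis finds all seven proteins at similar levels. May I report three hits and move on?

Yes, your reading is sound. A blank becomes suspect when the format has never been shown to detect oxidation of that particular herbicide. Intact yeast can miss nicosulfuron activity, which is why that compound starts in microsomes with NADPH. Microsomes can miss pinoxaden or clodinafop activity, so negatives on substrates not validated there need a 24-hour feeding test with a negative control, even for well-expressed enzymes.

Your known hydroxylase, however, made product from the same herbicide, in the same format, in the same run. Bentazon also suits whole-cell work. You have the validation you need and can finish without preparing microsomes for another screen.

1. Check the identity of the peak in each hit. Compare its accurate mass, fragmentation and retention time with the reference enzyme's product. A different retention time could mean hydroxylation at another position.
2. Overlay each trace on the empty-vector supernatant. Confirm that the three hits stand clearly above background and that the other four have no small peak you overlooked.
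3. Report the three as bentazon hydroxylases, and show both controls with them.
4. Report the four as giving no detectable hydroxylation after 24 hours in whole cells. State the bentazon concentration and your detection limit, since any assay can miss sufficiently slow turnover.
5. Include the peptide measurements. Expression can vary more than a hundredfold between P450s, so readers will want to know that your negatives were present at levels like those of your hits.
6. Keep the conclusion qualitative and confined to bentazon. Culture peak areas are not specific activities, and these results do not settle what the enzymes do with other herbicides.

After that, go ahead with your three hits.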